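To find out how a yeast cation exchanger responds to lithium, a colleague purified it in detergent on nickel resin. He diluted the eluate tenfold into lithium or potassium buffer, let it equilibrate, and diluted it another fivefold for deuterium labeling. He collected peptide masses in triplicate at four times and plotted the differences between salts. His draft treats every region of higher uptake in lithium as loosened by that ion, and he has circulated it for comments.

Accepting the draft could mean blaming lithium for exchange caused by imidazole, or overlooking protection that imidazole conceals. Both samples received the same elution buffer, but its contribution subtracts out only if both protein states react alike. More replicates cannot test that, and a control in potassium alone would miss an effect restricted to lithium. He should do the following.

1. Work out the carryover by dividing each eluate concentration by the cumulative dilution. If he eluted in 400 mM imidazole, 40 mM remained during equilibration and 8 mM during labeling. Likewise, 200 mM sodium would leave 20 mM and 4 mM, which could matter to a cation exchanger.

2. Move the protein into each target buffer by dialysis or size exclusion, keeping detergent and lipids the same. Confirm that it still binds ligand. Thorough exchange matters most, because it removes the problem.

3. Label four sets of samples, covering lithium and potassium each with and without imidazole. Add it back at the calculated levels for both stages, and match the pH.

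4. Calculate ΔD = D(Li+) − D(K+) for every peptide and time, where D is deuterium uptake. Subtract ΔD without imidazole from ΔD with it to obtain the bias. For independent samples, its standard error is √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates.

5. Weigh the differences against that experiment's own error, looking for agreement at consecutive times. Two-state thresholds of about 0.3–0.5 deuterons are only a rough guide to sensitivity.

6. Credit the ion swap with only the portion that survives removal. A signal that vanishes and returns on add-back depends on imidazole, and one peptide can carry both contributions.

Support for this concern comes from one other transporter in detergent, so his controls may well justify dilution. Until then, the draft should state the uptake changes and residual concentrations without assigning a cause.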